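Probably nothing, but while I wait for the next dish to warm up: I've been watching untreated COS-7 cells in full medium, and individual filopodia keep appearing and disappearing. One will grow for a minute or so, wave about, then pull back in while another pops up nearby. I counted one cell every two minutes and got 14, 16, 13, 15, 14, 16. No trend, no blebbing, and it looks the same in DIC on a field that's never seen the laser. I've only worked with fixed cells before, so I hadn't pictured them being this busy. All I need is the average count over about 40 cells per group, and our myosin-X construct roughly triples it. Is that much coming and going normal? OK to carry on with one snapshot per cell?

Yes, that's normal, and one snapshot per cell is fine. Filopodia routinely extend, wave and retract over seconds to minutes. Your counts show a steady number despite that turnover, and the unilluminated field is good evidence that the laser isn't driving it. Your fixed cells were doing the same until the fixative arrived.

A wobble of about one around a mean of 15 is tiny beside a threefold effect, and will average out over 40 cells. Just keep the counting rule and time out of the incubator consistent, choose cells without regard to how spiky they look, and spread them over at least three independent transfections. Carry on with the next dish.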